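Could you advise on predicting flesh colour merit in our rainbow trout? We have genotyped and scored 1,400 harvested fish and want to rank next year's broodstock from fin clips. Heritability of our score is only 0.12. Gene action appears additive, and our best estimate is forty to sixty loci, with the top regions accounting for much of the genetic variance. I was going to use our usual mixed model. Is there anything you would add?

Add a tuned random forest and compare it directly with GBLUP. At roughly 50 QTL, forests can rank candidates better without any gene interactions, because they focus on markers near the biggest effects. GBLUP starts by treating every marker equally. Having just 1,400 fish and a weakly heritable score strengthens the case for trying it.

First, simulate a trait on your genotypes at your heritability, using 50, 100 and 5,000 QTL. This is the crucial comparison. Across that range, expect the forest to lose roughly a tenth in correlation while GBLUP hardly moves. Its lead may already be gone at 100.

Next, tune the markers tried per split and the minimum leaf size on a spare replicate. Run both models on 20 common replicates, predicting the following generation. Calculate each replicate's difference in correlation with true breeding values, then report the mean and its standard error, SD/√20.

Switch if the gain is convincing near your estimated locus count. Expect it to be modest. The evidence comes from a single livestock simulation design, and major genes on a polygenic background remain untested.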